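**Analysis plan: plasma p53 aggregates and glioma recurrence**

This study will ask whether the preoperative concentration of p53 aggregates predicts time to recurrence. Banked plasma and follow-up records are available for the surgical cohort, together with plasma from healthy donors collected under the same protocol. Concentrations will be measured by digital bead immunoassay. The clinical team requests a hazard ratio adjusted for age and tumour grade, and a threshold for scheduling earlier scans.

Aggregate assays conventionally use the same antibody for capture and detection, but native p53 dimers and tetramers can also complete that sandwich. The hazard ratio could then largely describe normal p53. We will therefore settle the antibody pair before examining outcomes.

1. Using DO-1 beads, we will compare DO-1 detection with PAb240, which recognises unfolded p53, on at least ten patients and ten donors. We will adopt the pair that separates the groups and leaves donors near the blank. Recombinant aggregates will be positive controls only, because their brightness can favour the wrong detector.

2. We will calibrate with silica particles carrying both epitope peptides, fit a four-parameter logistic curve weighted by 1/y², and report particle equivalents.

3. We will check separation after normalising to total protein and investigate extreme values for anti-mouse antibodies. Because PAb240 also binds unfolded monomers, we will verify aggregates by pull-down and super-resolution imaging.

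4. We will then fit a Cox model with log concentration, age and grade. Prognostic value is unestablished, and any threshold will require independent validation before it guides scanning.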